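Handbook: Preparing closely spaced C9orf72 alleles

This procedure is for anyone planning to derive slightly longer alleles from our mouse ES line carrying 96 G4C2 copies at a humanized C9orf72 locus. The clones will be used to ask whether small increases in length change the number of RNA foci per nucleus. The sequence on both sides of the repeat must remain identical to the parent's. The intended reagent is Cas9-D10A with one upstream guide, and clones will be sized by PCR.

Use the nickase as intended. Enzyme choice becomes a problem at triplet repeats. In mouse ES cells, an adjacent nick gives no detectable expansions at a 400-copy FXN tract or a 60-copy TCF4 tract, whereas a wild-type Cas9 cut expands both. This line, however, has a C9orf72 tract near 100 copies, which an upstream nick does expand, and the project needs intact flanks. Cutting would leave small indels in most clones and would shorten the tract at least as often as it lengthened it.

1. Confirm the length of the parental tract and save DNA from that passage. Every gain is judged against it, and short C9orf72 tracts expand less often.
2. Precomplex D10A with the single upstream guide. Do not add a guide for the opposite strand, because paired nicks can create a double-strand break.
3. Electroporate the cells, and take a mock sample through the same handling. The mock reveals length changes that arise in culture alone.
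4. Replate from feeders to gelatin after two days, and pick colonies ten days after electroporation. This reduces feeder carryover and gives colonies time to grow.
5. Size about 96 nicked and 96 mock clones by PCR across the repeat, beside parental DNA. Results differ between labs, so check your own yield here before committing to a larger batch.
6. Repeat any reaction that gives no product, and do not record it as an expansion. Amplification can fail for many reasons.
7. Confirm longer products by long-read sequencing. Expect modest gains and frequent mosaicism, and subclone mixed colonies so that foci counts can be tied to a defined length.
8. Read both flanks in each candidate, since the comparison requires that only the repeat has changed.

Bank the nickase-derived clones with confirmed gains and parental flanks, and use them for the foci counts.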